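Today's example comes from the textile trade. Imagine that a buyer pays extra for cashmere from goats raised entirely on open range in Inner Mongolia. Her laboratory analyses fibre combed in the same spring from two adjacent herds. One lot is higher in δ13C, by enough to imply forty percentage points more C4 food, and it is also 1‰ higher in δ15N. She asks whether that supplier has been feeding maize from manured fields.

You might think she has two independent clues, yet a goat browsing wild saltwort and amaranth could produce both. These are C4 plants, and in such country C4 herbs can be naturally richer in nitrogen-15 than their C3 neighbours. Think of about 1‰ for a grass and up to 5‰ for a nitrogen-rich forb.

So ask what the range alone would do to the fibre. Multiply the wild C4 minus C3 offset by the difference in C4 intake, using shares of dietary nitrogen if protein contents differ. Trophic enrichment cancels, since both herds are goats. Taking 2.3‰ as a starting value gives 2.3 × 0.40, or about 0.9‰. Now subtract that from her 1‰. Almost nothing remains, especially given the uncertainty in plants, diets and herd averages.

Wild browsing is enough, though maize is not ruled out. Only a clear excess would put manure on her list of suspects.

Laboratories disagree about how widely this pattern holds. Repeat the sum from negative offsets up to 5‰, and sample both plant types together on that range.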